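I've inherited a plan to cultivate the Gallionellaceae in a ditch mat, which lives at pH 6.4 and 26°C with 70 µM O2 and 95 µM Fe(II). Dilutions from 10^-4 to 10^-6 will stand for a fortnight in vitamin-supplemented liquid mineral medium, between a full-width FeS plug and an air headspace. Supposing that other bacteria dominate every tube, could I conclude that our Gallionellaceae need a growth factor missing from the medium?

That inference assumes that their other needs are met in the place where they actually live. In these tubes, gravity gets to choose the place. Cells entangled in a precipitate of their own making can be pulled out of a habitable zone, and the resulting poor growth would look much like a nutritional defect.

Here the precipitate is iron oxide, and its only destination is the FeS surface, which is practically anoxic. My cells would probably be short of oxygen whatever supplements I offered. Their share would come out low, and I could lose months hunting for a growth factor that they never needed.

I'll give them somewhere else to settle, an FeS-free shelf next to the plug. That means 1–2 mL of plain 0.5% agarose medium first, then 0.5–0.8 mL of FeS agarose set at 45° over only part of it. Above will go 4 mL of liquid with the ditch's Na, K, Mg and Ca, and then air. I'll measure O2 and Fe(II) at the shelf in sterile tubes across the fortnight, aiming for about 70 and 95 µM by varying plug size or liquid depth. Only if shelf precipitates stay poor in Gallionellaceae under those conditions will I start testing supplements.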